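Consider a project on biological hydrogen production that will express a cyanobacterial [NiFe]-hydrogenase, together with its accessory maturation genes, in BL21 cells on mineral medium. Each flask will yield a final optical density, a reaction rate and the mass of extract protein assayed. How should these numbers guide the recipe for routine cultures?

Specific activity is A = rate / protein mass. Only nickel-loaded enzyme contributes, which suggests that more nickel always raises A. Yet autoinduced Cupriavidus necator soluble hydrogenase plateaus or declines beyond 1 µM, while its IPTG-induced regulatory counterpart, on sparse evidence, climbs until 100 µM. Laboratories thus differ, for reasons unknown, and neither curve predicts a cyanobacterial enzyme's.

One point cannot locate a maximum. Hence measure A and final density in triplicate at 0, 1, 25, 100 and 500 µM NiCl2, with your own medium and induction. Select the smallest dose giving full A with acceptable growth.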